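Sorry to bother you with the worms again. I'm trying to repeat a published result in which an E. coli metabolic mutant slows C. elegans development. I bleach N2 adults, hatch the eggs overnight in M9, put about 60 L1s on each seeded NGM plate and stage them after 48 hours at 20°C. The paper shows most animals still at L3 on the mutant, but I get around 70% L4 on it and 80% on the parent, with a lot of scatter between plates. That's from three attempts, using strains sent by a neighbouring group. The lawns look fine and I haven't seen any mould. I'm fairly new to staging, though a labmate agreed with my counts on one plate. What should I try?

I'd check the bacteria first, since borrowed strains can be mixed up or overtaken by suppressors. Streak both to single colonies, confirm the mutation by PCR or its growth defect, and check that the parent matches the paper's. Reorder from the original source if in doubt.

Next, match the paper's peptone, culture medium and lawn age, because nutrients in the plate can mask a metabolic defect. Use one batch of plates, seeded with equal amounts of bacteria.

Timing could also hide a delay, since L4 lasts about ten hours. Keep L1 starvation consistent, interleave plates on one shelf, and score four per strain blind at 40, 44, 48 and 52 hours. Time to first egg laying is an easier endpoint, though your staging is probably fine. If verified strains still look alike, ask the authors for their isolate and recipe.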